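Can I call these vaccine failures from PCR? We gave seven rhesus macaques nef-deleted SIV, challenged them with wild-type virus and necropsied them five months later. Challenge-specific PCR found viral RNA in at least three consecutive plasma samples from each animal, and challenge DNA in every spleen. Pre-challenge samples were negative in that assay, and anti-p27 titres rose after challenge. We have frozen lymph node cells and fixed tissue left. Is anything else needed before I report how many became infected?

Data like yours arise when challenge virus establishes itself despite vaccination, replicates enough to reach the blood and supplies fresh antigen that boosts the antibody response. You can report all seven as overtly superinfected.

PCR becomes an incomplete guide when an animal tests negative months after challenge. Virus may have entered and then been suppressed or cleared, so counting that animal as uninfected can overstate protection. In that situation you would look for traces of the protein the vaccine lacks, by testing lymph node T cells against challenge-only Nef peptides and staining spleen for wild-type Nef.

Every one of your animals, however, had repeated challenge-virus viraemia. There is no negative result behind which an infection could be hiding, and neither Nef assay could change a classification. The negative pre-challenge samples show that your PCR was not simply picking up the vaccine, while the splenic DNA and antibody rise corroborate the plasma findings.

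Present the viral loads, tissue results and titres as usual, and keep the stored material for other questions.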